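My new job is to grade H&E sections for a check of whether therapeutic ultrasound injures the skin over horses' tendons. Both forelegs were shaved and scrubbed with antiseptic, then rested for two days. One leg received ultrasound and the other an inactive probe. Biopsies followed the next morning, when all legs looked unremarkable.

I cannot assume the sham legs are intact. Three days after a shave and scrub, equine skin may look fine yet contain tiny ulcers and inflammation. I will grade the epidermis separately on coded slides, then examine the sham scores before comparing each pair. Only injury above that background can be assigned to ultrasound. If both legs are similarly ulcerated, probe damage could be hidden, so I cannot call it harmless. I would then pilot gentle clipping with shaving just before biopsy, an untested remedy, checking against untouched skin.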